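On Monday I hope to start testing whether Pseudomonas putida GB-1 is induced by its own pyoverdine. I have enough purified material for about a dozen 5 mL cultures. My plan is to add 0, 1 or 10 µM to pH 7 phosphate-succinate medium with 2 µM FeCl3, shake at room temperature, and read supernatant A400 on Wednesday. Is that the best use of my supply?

Build the test around ferrous sulfate. In your medium, 2 µM FeCl3 switches on GB-1's pyoverdine synthesis, so your 10 µM cultures will fall below the control and appear merely repressed. Fresh 2 µM FeSO4 leaves synthesis negligible, making the stimulation visible. Expect a 1 µM addition to yield tens of micromolar.

On Monday, dissolve and filter the FeSO4, then add it last to triplicates at each dose. Run your ferric tubes beside them. On Wednesday, subtract the pigment you supplied and score induction against the ferrous cultures that received none.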